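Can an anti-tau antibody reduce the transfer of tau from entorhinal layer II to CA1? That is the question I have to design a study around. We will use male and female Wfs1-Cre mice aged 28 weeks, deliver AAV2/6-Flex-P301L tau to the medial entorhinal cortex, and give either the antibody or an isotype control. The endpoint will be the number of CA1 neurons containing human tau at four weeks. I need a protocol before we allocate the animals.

The amount of tau seen in CA1 in these mice depends on injection depth. At DV −3.3 mm, CA1 labels strongly and the dentate gyrus is largely spared. Just 0.4 mm deeper, at −3.7, tau goes to the dentate and CA1 labeling is weaker, despite the Wfs1 driver. If I trusted the genotype to handle targeting, a deep injection could pass for an antibody effect, or leave the controls with little signal to reduce.

Here is my order of work.

1. I will set AP −4.85 and ML +3.45 mm from bregma and use 700 nl at about 3.3 × 10^11 genome copies/ml. Our mice fall within the 24 to 32 weeks for which the pattern is known. I will keep the four-week endpoint, since the preference has not been established beyond it.

2. I will pilot DV −3.3 and −3.7 in a few untreated animals, including a reporter.

3. At four weeks, I will stain for human tau with HT7, along with Wfs1 and reelin. Tau in the subiculum, cortex and thalamus is expected, because the selectivity is only relative to the dentate.

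4. I will run in situ hybridization for human MAPT mRNA. CA1 pyramidal neurons have Cre too, and any that express the vector directly would be miscounted as recipients. After the dorsal injection, I expect the mRNA in roughly one tau-positive CA1 cell in twenty. A fraction that small, alongside clear injection-site signal, supports transfer for most cells. It tells me the size of the contamination but leaves it in my counts.

5. If the dentate is labeled at the intended depth, I will inspect the entorhinal source cells. If they are Wfs1-positive, I will check whether the injection landed too ventrally and, if so, correct it. If they are Wfs1-negative, surgery stops until I have checked driver and vector specificity.

Once the pilot shows labeled CA1, a mostly clear dentate and few CA1 cells with the mRNA, both treatment arms get injected at DV −3.3.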